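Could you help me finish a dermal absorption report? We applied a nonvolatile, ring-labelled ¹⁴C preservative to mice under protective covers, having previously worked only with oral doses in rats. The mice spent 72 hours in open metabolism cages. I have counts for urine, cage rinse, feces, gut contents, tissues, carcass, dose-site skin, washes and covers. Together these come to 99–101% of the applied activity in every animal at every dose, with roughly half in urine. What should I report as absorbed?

You can report the ordinary sum of excreta and body contents.

A move from oral rats to dermal mice normally calls for expired-air traps, because mice can convert even a ring label to CO₂ when rats barely do. That loss would leave a gap in an open-cage balance. Your recovery is essentially complete at every dose, and a gap of about one percentage point is trivial beside the amount in urine alone. There is no room for an important exhaled fraction, so proceed as usual.

1. Establish the activity each mouse received, subtracting anything left on the applicator.
2. Correct the counts for background and counting efficiency, and scale each aliquot to the mass or volume of its whole sample.
3. Divide each sample's activity by that animal's applied activity and multiply by 100.
4. Calculate percent absorbed as urine + cage rinse + feces + gut contents + tissues + remaining carcass. Label in the gut counts because the covers kept the mice from swallowing the dose.
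5. List washed dose-site skin separately as potentially absorbable, and list washes and covers as unabsorbed.
6. Give the mean and standard deviation for each dose group, stating the vehicle, the dose per unit area and the 72-hour collection period.
7. Show total recovery and any unrecovered fraction beside the absorbed fraction, so that readers can see how little the gap could change the answer.

In the methods section, state that expired air was not collected and that the collected samples accounted for essentially the whole dose. You need neither a correction nor more animals.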